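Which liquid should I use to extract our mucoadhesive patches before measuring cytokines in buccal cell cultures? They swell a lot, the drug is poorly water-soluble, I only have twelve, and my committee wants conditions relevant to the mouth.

Use sterile, mucin-free artificial saliva at pH 6.8, but test it alone first. It is relevant to the mouth and avoids the cytokines and microbes in human saliva. However, even salt-only recipes can raise IL-8 severalfold in oral epithelial monolayers with normal viability, mimicking or masking a patch effect.

Your cells may differ, so compare 1, 2.5, 5, 10 and 20% saliva with medium alone. Choose the highest that keeps every cytokine within control variability. If none does, extract in medium or try 3D buccal tissue, which tends to react less, with saliva containing mucin and enzymes, rechecking the blank.

Spend one patch measuring how much liquid it absorbs, then add that volume on top of the usual 1 mL per 3 cm² of surface. Extract at 37 °C with gentle shaking for the intended wear time. Centrifuge rather than filter, since the polymer clogs membranes and the drug may stick to them.

I'd allow two more patches for a pilot, six for three independent extractions and three as spares. Hold saliva at your chosen percentage across doses and matching controls, and include a viability assay. Check pH and osmolality, and spike a cytokine standard into the extract to check for interference.

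Measure the dissolved drug if you can. If little comes out, extract the spares in medium with 5 to 10% serum, or albumin for serum-free keratinocytes, as a worst case. To separate drug from polymer effects without using more patches, test the drug alone, keeping DMSO at or below 0.1%.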